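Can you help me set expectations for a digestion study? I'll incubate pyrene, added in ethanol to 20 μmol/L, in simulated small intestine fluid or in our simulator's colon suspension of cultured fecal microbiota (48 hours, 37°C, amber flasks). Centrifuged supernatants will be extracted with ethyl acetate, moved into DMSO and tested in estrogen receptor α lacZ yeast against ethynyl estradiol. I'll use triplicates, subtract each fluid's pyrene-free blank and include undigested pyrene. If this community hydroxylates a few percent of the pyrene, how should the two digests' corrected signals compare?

Pyrene lacks the phenolic group that favours binding to oestrogen receptor α, whereas hydroxypyrene is a weak agonist. Converting a few percent gives roughly 0.4 to 1 μmol/L of product in the colon digest. Small intestine fluid has no comparable means of making it.

Among the handling steps, centrifugation matters most, because hydroxypyrene is hydrophobic and some will leave with the biomass. It is more soluble than pyrene, however, and bile salts and dissolved organic matter help hold it in the supernatant. A severalfold loss is plausible, which would shrink the difference without reversing it. Amber glass limits photo-oxidation, ethyl acetate recovers phenols well, and the product should survive gentle solvent exchange. Small amounts of ethanol and DMSO affect both arms alike.

The faecal matrix could also contribute signal. Bacterial β-galactosidase would mimic the reporter, but it will not pass through ethyl acetate extraction in active form. Extractable oestrogens will carry over, but they also appear in the pyrene-free blank, so subtraction handles them unless the extract saturates or inhibits the yeast.

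The colon digest should therefore give the higher corrected signal, while the small intestine digest should remain near zero, like undigested pyrene. Expect a modest response, equivalent to orders of magnitude less ethynyl estradiol than the amount of metabolite formed. Keep the DMSO volume small so that the extract is well concentrated before dilution into the yeast, since a dilute extract could put this real difference below detection.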